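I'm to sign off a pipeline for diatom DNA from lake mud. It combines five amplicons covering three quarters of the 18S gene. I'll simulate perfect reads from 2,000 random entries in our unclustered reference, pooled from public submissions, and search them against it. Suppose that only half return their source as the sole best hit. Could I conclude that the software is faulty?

This test scores the recovery of whole records from pieces. Wherever records have very close neighbours, that score has a ceiling, because one neighbour differing only between the pieces forces a tie.

Pooled submissions probably contain many such neighbours, and a quarter of my gene goes unread. I could reject a program that is doing everything possible.

In bacterial 16S, six flawless amplicons spanning 80% of the gene leave only about 40% of unclustered Greengenes entries unique, versus about 20% for V4, although the tied groups shrink enormously. I can't transfer that number to diatoms, so I'll count our own ceiling. I'll extract the read bases from the entire reference, group entries that agree in all five regions, and mark those that amplify and stand alone. Failures among those would point to the software. For the rest, I'll require only the correct group.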